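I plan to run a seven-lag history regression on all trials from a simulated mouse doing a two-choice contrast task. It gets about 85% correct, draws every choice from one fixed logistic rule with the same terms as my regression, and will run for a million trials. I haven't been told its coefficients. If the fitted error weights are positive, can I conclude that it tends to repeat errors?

Best answer: Sampling noise is the usual worry, but a million trials will make it tiny. What catches my eye is the pooling, since merging unlike subsets can bury one subset's response. A kinase's effect on the few complexes it binds, for instance, vanishes when all complexes are measured together.

That needs at least two subsets. Real mice provide them by disengaging and sticking to one side, which can make switching read as repetition. Flat positive weights and repetition rising over consecutive errors are the giveaways, and there you would lead with a latent-state separation.

Your agent has one rule throughout, so there is no disengaged state to mix in, and your regression matches the generating process. Fit all trials together, and read weights clearly above zero as a real tendency to repeat.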